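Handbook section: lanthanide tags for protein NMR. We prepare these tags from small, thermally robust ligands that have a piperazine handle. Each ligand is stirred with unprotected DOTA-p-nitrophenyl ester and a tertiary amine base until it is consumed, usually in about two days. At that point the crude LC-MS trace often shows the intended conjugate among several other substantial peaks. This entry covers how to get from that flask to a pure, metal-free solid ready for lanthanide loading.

Check the crude mixture for p-nitrophenyl adducts and, if they are present, stir it at 70 °C for 3 hours before HPLC. The conjugate can carry one to three extra p-nitrophenyl groups on its chelator, and heat removes them. Collecting only the product peak straight away sends all of that recoverable tag to waste.

1. Calculate the neutral masses M = ligand + 386.18 + 121.02n for n = 0 to 3, and extract their ions. Doubly charged ions lie 60.5 apart, and adducts should follow the product on C18. Search every batch, because their origin is unknown and their abundance may vary. If there are none, go to step 6.
2. Warm an aliquot first if the ligand's stability is uncertain. Antibodies and other ligands that cannot tolerate warm base must not receive this treatment.
3. Heat the reaction as it stands, with stirring, at 70 °C for 3 hours. Do not concentrate or acidify beforehand, since removing the base should slow cleavage of what are presumably esters.
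4. Cool a sample and rerun the LC-MS. Look for loss of the adducts and growth of the product. Free p-nitrophenol is a poor guide because excess reagent also releases it.
5. If adducts remain, keep heating and check hourly, stopping at any sign of degradation. A little water may help a very dry mixture, but this is untested, so try it on an aliquot.
6. Cool, evaporate and purify on C18 in water/acetonitrile with 0.1% TFA. Watch 317 nm to locate p-nitrophenol.
7. Freeze-dry fractions that are at least 95% pure and contain neither adducts nor metal complexes, since the chelator must be empty for loading.

The time and temperature are working conditions and have not been shown to be optimal. The gain over an unheated workup is unmeasured. Estimate it from your own peak areas, allowing for the extra UV absorbance of nitrophenyl groups.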